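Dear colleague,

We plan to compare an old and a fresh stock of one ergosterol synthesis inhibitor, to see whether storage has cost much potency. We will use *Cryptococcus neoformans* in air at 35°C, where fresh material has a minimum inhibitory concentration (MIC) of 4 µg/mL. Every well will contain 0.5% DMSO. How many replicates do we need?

Dear colleague,

Solvent effects would be the common concern, but your DMSO is matched throughout.

A membrane-directed drug tested away from host conditions also gives me pause, because omitting a natural cue can conceal activity. Against this yeast, some such compounds look inactive in air and work in 5% CO2, so both atmospheres are needed before the species is abandoned.

That mistake requires a conclusion about the compound's potential in a host. You are asking whether two tubes contain similar amounts of the same active molecule. CO2 might lower both MICs, but it would lower them together, and your reference is already measurable.

Go ahead in air. Run the stocks side by side on three days, with independent twofold dilutions and a shared inoculum each day, and read at 72 hours. Treat a one-well difference as ordinary scatter, and replace the old stock if its MIC is consistently at least fourfold higher.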